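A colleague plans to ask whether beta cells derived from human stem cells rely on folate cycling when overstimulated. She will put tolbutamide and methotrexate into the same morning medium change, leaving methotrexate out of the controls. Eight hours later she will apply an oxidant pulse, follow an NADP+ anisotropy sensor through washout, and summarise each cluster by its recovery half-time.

**Review:** This design could overlook a real dependence. In zebrafish embryos, beta cells stressed for eight hours recover to a lower NADPH/NADP+ plateau when methotrexate is present for just the last hour. Dosing from the outset removes the difference, and half-time does not detectably reflect it anyway.

Her cells and stressor are different, so she should test the timing. Alongside her two groups, she needs a third with the same eight-hour stress and methotrexate added at hour seven. She should compare final minus baseline anisotropy, as well as half-time, across all three before concluding anything.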